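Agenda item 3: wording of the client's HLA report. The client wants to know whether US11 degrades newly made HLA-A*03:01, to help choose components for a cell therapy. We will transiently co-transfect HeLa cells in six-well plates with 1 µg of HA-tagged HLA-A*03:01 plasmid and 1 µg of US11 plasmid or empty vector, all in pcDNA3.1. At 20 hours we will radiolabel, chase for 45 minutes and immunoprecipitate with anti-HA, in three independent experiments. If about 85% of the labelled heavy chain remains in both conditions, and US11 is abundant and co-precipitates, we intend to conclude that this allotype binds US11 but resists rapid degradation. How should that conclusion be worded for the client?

The two arms share cells, HLA plasmid, total DNA and handling. One also makes a second ER protein, and promoter competition could lower its heavy chain synthesis, but expressing each chase relative to its own starting signal largely removes that difference. Anti-HA recovery does not depend on folding, and 45 minutes is ample for a process that normally takes minutes. Co-transfected plasmids mostly enter the same cells, so a large population lacking US11 is unlikely.

That speed does complicate the starting point. Heavy chain destroyed during labelling never enters the denominator, so equal percentages could describe a whole population in one arm and a stable remnant in the other. The absolute starting signals would help reveal this.

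The larger difficulty is shared by both arms: nothing shows that these cells can carry out US11-dependent degradation at this substrate load. US11 needs limited host factors, including Derlin-1 and TMEM129. Strong transient expression could make far more heavy chain than they can process, leaving even a sensitive allotype bound but stable. Abundant US11 and co-precipitation would look just the same, and three repeats would reproduce the fault. The tag could also protect the protein if it sits at the C-terminus, since degradation depends on the cytosolic tail whereas binding is luminal.

Empty vector cannot expose either failure, because stability is already its expected result. Moreover, HLA-A molecules are generally good US11 substrates, so an artefact is at least as plausible as resistance, and could misdirect the client's choice of components.

Report: "US11 co-precipitated with tagged HLA-A*03:01, with no accelerated loss during a 45-minute chase. This does not establish resistance, because transient overexpression may have overwhelmed degradation and the assay lacked a positive control. It should not guide component selection." The risk is substantial, though unproven. Claim resistance only if A*03:01 persists at low, matched expression where identically tagged HLA-A*02:01 is rapidly degraded.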